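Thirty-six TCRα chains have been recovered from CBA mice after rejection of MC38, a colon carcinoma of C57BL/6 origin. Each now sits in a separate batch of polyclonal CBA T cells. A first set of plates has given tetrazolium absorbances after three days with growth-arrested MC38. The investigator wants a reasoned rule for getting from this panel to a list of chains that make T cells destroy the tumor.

Begin with what raises the absorbance. T cells must recognize a stimulator and also receive enough supporting signals to expand. Killing can occur without that expansion, so a flat reading fits both a useless chain and an effective one. Something like half of the killers may be hidden this way.

Next, note that allogeneic MHC also appears on normal C57BL/6 cells. Splenocytes offer it on professional antigen-presenting cells, whose costimulation and peptide range plausibly help, although that mechanism is unproven. Yet splenocytes can lack tumor antigens and carry others that MC38 lacks. It follows that we need both stimulators, must accept either signal, and must confirm by killing.

1. Arrest C57BL/6 and control CBA splenocytes with 25 µg/mL mitomycin C for 45 minutes at 37°C. Wash three times, then combine 300,000 with 100,000 responders in round-bottom wells.
2. Arrest MC38 and a CBA tumor with 50 µg/mL for 60 minutes. Wash, then combine 50,000 with 100,000 responders in flat-bottom wells. Include responders alone.
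3. Read proliferation in 200 µL triplicates at 72 hours, and repeat independently.
4. Apply ANOVA with Tukey's correction to each assay separately. A chain's allogeneic response must significantly exceed its own backgrounds and the allogeneic responses of untransduced and vector-only cells.
5. Take the union of the two hit lists. Their intersection would lose every chain that either stimulator misses.
6. Incubate each candidate's T cells with untreated fluorescent MC38 at 2:1 for 24 hours and add propidium iodide. Compute dead fluorescent targets divided by all fluorescent targets. Retain chains that significantly exceed control T cells and spare the CBA tumor.

The expected loss has slender support and may be smaller with a costimulatory tumor or a finer readout. Measure it by counting killers found only with splenocytes. Nothing in this argument proves double negatives inactive, so test some of those for killing too.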